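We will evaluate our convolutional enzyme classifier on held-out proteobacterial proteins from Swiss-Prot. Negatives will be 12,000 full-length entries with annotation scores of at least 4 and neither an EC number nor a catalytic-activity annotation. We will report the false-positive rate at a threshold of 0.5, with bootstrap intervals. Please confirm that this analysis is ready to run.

The proposal treats an unstated property as an absent one. Reference sets built like this admit true cases, and the method under test is then blamed for detecting them. Here, enzymes documented only in other fields would probably push the reported rate too high, and bootstrapping would merely put an interval around the biased figure.

A high annotation score does not make these entries nonenzymes. As a rough guide, resting on annotations and not assays, expect one in twenty to one in six to show evidence of catalysis, and only about 60% to have a supported noncatalytic role.

Please add an audit first. Blind to predictions, use names, families, Gene Ontology terms and cautions to grade all 12,000 as enzyme, likely enzyme, uncertain or nonenzyme. Give each grade's count, mean probability and fraction flagged. Call the overall figure "positive calls among proteins lacking enzyme annotation", and report beside it the rate for supported nonenzymes, with and without uncertain entries.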